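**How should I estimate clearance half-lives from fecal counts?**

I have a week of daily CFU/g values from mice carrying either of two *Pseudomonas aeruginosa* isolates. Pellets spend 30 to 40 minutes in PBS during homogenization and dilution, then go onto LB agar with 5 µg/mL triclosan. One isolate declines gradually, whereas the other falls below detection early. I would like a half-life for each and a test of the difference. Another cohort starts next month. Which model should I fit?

**Best answer**

First get counts on Vogel–Bonner minimal (VBM) agar with no triclosan, using fresh pellets from your next cohort. Your present procedure can miss living bacteria, because PBS exposure makes this normally resistant species plate poorly on LB-triclosan. Some isolates barely suffer, while others can read tenfold or more too low in feces.

A constant fractional loss would leave the slope intact. This loss appears to change with plating density, however, so it can bend the curve and produce early zeros. A fixed correction will not repair your existing data.

1. Validate recovery before the cohort starts. Take three independent cultures per isolate through both PBS and LB broth, matching your actual time and temperature. Plate on selective agar and plain LB, and look for a selective-to-plain ratio near one. Skipping PBS would hide the problem. Check this yourself, because the evidence is from one laboratory and is thin for feces.
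2. Plate pellets from uninoculated animals to confirm that the background flora is suppressed.
3. Weigh each pellet, homogenize in 1 mL PBS, dilute 20 µL into 180 µL serially, and spread several dilutions on VBM. If you must retain triclosan, substitute LB broth at every stage, stay quick and cool, and validate that route for feces.
4. Verify that successive dilutions give about tenfold fewer colonies. Repeat any collapsing triclosan series on VBM.
5. Compute CFU/g as colonies × dilution factor × homogenate mL ÷ (plated mL × grams of feces).
6. Fit log10 CFU/g against day over the declining phase, with a random effect for mouse and an isolate-by-day interaction to test the difference. Treat blank plates as below the detection limit. If the decline is roughly straight, the half-life in days is 0.301 divided by the absolute slope.

Until then, regard the early disappearance as unconfirmed.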